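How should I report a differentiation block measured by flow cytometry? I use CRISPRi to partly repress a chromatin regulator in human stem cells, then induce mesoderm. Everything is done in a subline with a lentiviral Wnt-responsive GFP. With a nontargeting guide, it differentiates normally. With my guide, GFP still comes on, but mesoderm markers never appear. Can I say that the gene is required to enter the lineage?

First repeat both guides in the parental CRISPRi cells alongside the GFP subline. A reporter that healthy cells tolerate can turn a partial knockdown's slow differentiation into an apparent block, even with normal fluorescence. Nobody knows how common this is.

Check that repression is comparable, then follow mesoderm markers over time in all four groups. Define the defect in the parental cells, and measure Wnt activity there through endogenous AXIN2 expression. If the guide's effect differs between lines, the reporter or subline background is a modifier. Trust GFP only if the defects match and have room to worsen.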